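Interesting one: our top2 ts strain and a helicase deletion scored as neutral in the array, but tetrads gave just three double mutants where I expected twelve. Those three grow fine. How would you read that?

I wouldn't call it synthetic lethality yet, though healthy survivors and a neutral array score don't rule it out. Three against twelve is unlikely to be chance. The key is whether the missing doubles are dead spores or were never formed, so go back to the plates and infer each dead spore's genotype from its sisters.

- If viability is good and most tetrads are parental ditypes, the genes are linked. Wild-type spores will be as scarce as doubles. Check the map positions first, as it takes a minute, and remember that array analyses often filter out linked pairs. Your three would simply be recombinants.
- If the dead spores are mostly the predicted doubles, the interaction is real, and this is my bet if the genes are unlinked. Either doubles struggle to get through germination, or they are inviable and your three carry a suppressor or an extra chromosome. Arrays can miss both because they select from many spores at once.
- If deaths are spread across genotypes, suspect the cross or the scoring. Check the calls and dissect a fresh diploid.

Look at the empty positions under the microscope too. Single ungerminated spores suggest a germination problem, whereas microcolonies mean that they divided and then failed. Confirm the three survivors by temperature sensitivity and PCR, including absence of the wild-type helicase gene.

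Next, dissect 30 to 40 more tetrads at 23°C and give them a week, since even slight warmth can matter with top2. Backcross a survivor to wild type as well. If half or more of the predicted doubles now survive, that improvement over the original cross suggests a suppressor.

If the other doubles really are dying, blot Top2 in the three survivors beside wild type and the top2 single, at 23°C and after a few hours at the restrictive temperature. If your allele makes an unstable protein, they may be alive because they have more of it, so their growth wouldn't show that the combination is harmless. An unchanged level doesn't exclude other kinds of suppressor.

If it stays ambiguous, dissect with TOP2 on a URA3 plasmid and test covered doubles on 5-FOA. Growth like the top2 single points to germination, while rare papillae point to lethality with suppressors.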